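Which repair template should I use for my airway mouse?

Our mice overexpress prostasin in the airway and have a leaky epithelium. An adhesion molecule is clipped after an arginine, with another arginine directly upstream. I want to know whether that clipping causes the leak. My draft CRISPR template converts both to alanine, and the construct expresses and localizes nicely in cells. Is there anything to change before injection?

Best answer: Yes, restore the upstream arginine and make the mapped one glutamine. One change may block most clipping, while two can produce a nearly null mouse with a leak of its own. Good expression, localization and even dimerization won't exclude that. Revisit the neighbor only if airways overexpressing prostasin still show substantial cleavage.

Compare homozygotes without the transgene against wild type and both knockouts for survival, histology and permeability. Looking substrate-null rules out a rescue test, while looking protease-null suggests that normal clipping matters. The evidence covers just one protein, so do check.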